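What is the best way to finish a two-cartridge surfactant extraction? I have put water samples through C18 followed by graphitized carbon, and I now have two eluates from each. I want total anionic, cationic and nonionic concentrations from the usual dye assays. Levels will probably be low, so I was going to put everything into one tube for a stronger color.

Keep the two eluates apart, and run all three assays on each after drying and redissolving them. C18 favors anionics and carbon favors cationics, while both collect nonionics. That partial separation matters because anionics mask cationics, sometimes completely, and cationics exaggerate the cobalt thiocyanate result for nonionics. One tube would bring the interfering classes back together and could cost you signal. Add the numbers at the end instead. For each class, the total is (C₁V₁ + C₂V₂)/V_sample, using each extract's blank-corrected concentration and redissolved volume.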